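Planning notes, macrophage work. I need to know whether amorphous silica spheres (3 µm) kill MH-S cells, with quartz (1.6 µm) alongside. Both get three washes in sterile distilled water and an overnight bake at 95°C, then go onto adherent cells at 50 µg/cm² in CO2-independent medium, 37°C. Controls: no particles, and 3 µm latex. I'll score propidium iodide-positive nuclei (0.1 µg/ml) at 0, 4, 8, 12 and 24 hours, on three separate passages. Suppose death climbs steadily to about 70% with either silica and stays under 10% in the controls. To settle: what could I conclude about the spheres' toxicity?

The first thing I'd check is whether equal mass gives the cells comparable exposure. Roughly, a 3 µm silica sphere weighs 30 pg and a 1.6 µm quartz grain 6 pg, so you are adding about 2 million spheres or 9 million grains per cm². At an assumed 100,000 cells per cm², that is around 20 against 90 per cell. External surface areas are closer, about 0.5 against 0.7 cm² per cm² of dish, although angular quartz or porous spheres would have more. This is a heavy load that could approach the cells' uptake capacity and hide a difference in potency, but it wouldn't make a harmless particle look lethal unless bulk alone kills. Your latex tests that, with about twice the number and volume of the spheres.

That control does have to arrive in time. Both silicas sink at a few micrometres per second and should cross 2 to 3 mm of medium within about half an hour. Latex is at least ten times slower and needs a few hours. Against death accumulating over 24 hours, that lag is too short to explain 70% versus under 10%.

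Endotoxin could also survive a 95°C bake. However, traces left after three washes would be expected to activate these macrophages rather than kill most of them, and both powders would need to be similarly contaminated to account for the matching curves. I think that unlikely. The healthy controls also show that the medium and dye are tolerated for the full day.

You could conclude that these amorphous spheres kill MH-S cells at 50 µg/cm² in this medium, to a similar extent and over a similar time as the same mass of quartz, and that a comparable latex load does not. Crystallinity is therefore not required for this acute killing. Claiming equal potency would need a dose series, and the result would not establish a shared mechanism or quartz-like lung disease.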